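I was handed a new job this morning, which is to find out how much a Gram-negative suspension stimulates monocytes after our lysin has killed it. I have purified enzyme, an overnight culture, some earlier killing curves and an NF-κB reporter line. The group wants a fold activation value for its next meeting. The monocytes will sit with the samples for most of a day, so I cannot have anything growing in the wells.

My instinct is to reach for a 0.22 µm filter, but that could take away the entire response. Positively charged lysins may tie up endotoxin, cell wall and DNA in aggregates, and even a low-binding membrane would stop those by size. I will let the enzyme do the sterilizing, verify that on agar, and assay the material unfiltered.

First I need a pilot with washed cells in endotoxin-free buffer to find a dose and time that leave no colonies. From the real treatment I will save whole lysate, as a spin might pull aggregates down too. For supernatant I will try 6,000 × g for five minutes and write that down, since it is not a validated setting. Only a matched side portion gets filtered.

Next I will plate 100 µL of every fraction, with leftover lysin neutralized, at 37°C for at least one night. Blank plates put me below roughly 10 CFU/mL. If anything grows, I will treat harder or start with fewer cells.

Each well then gets 20 µL of resuspended sample and about 50,000 monocytes in 180 µL, for 20 hours, with antibiotics the strain is sensitive to. I want triplicates at several dilutions and a viability reading. My controls are buffer, enzyme alone, known agonists and untreated culture filtrate. That last one could respond strongly even if filtering ruins my lysate, so I must not take comfort from it.

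Fold activation is sample over vehicle. If the unfiltered value is clearly raised and I am in the linear range, the fraction lost is (unfiltered fold − filtered fold) / (unfiltered fold − 1). I will check the spin the same way and report the less handled sample wherever there is a loss.

The evidence for this effect is slim, and aggregate trapping is only a hypothesis, so my own pairs will have to settle it for our enzyme. If survivors leave me no choice but to filter, I will flag the number as a possible underestimate.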